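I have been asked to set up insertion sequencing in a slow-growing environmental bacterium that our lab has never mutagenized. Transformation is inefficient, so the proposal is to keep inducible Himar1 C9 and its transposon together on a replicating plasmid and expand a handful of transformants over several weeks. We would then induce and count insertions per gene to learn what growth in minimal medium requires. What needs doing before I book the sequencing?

The proposal assumes that my cells can carry C9 for weeks. In one Chlamydia trachomatis strain at least, this layout gives transformants that then die out over about four to six selected passages without ever being induced. The milder E137K enzyme lets them survive and still makes insertions. My organism may tolerate C9, but colonies on the first plate won't tell me.

I'll rehearse the whole expansion with a few independent, uninduced transformants and a healthy empty-vector control, counting colonies at each transfer. Selection must be for the backbone, since a cell could keep the transposon's resistance after losing the plasmid.

If the C9 lines match the control, I'll keep C9. If they alone shrink, I'll try E137K under an inducible promoter plus a riboswitch. That fix hasn't been demonstrated beyond Chlamydia, so it gets the same rehearsal, followed by a weaker enzyme if necessary.

I'll book the full sequencing run once a construct lasts the entire expansion and shows more distinct chromosomal insertions with induction than without.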